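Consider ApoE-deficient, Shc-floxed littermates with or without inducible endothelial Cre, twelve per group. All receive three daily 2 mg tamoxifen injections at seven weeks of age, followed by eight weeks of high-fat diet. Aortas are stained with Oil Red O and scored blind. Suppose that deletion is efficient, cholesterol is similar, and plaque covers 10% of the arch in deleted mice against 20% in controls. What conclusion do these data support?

Oil Red O measurement of aortic lesions is established for hyperlipidaemic animals, including fat-fed ApoE-deficient mice. It relies on plaques being rich in neutral lipid and on adventitial fat being removed. After eight weeks of diet, arch lesions should be mainly lipid-laden foam cell lesions, so this material suits the method. For staining to create a false halving, about half the lesion area in deleted mice would have to be present but almost free of lipid. That is implausible at this early stage.

Tamoxifen can alter lipid metabolism and atherosclerosis, but both groups receive the same short course and their cholesterol is similar. It therefore offers no credible explanation for a twofold difference. Using littermates likewise limits differences in genetic background, while induction at seven weeks avoids deletion during embryonic vascular development.

The remaining difference besides Shc is Cre itself. Activated Cre can affect endothelial cells independently of the floxed gene, particularly in rapidly growing vessels. Here it is activated briefly in largely quiescent arterial endothelium, and would have to halve lesion coverage over the following two months to account for the result. That is much less likely than an effect of the verified deletion. Tamoxifen-treated, Cre-positive mice without floxed alleles would formally test it, but their absence does not overturn the reading.

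The data support the conclusion that endothelial Shc promotes early atherosclerotic lesion formation in the aortic arch of fat-fed ApoE-deficient mice. Deleting it in young adults reduces coverage by about half, or ten percentage points, without a corresponding change in circulating cholesterol. The experiment does not identify the responsible Shc isoform or pathway, such as flow sensing or leukocyte recruitment, and does not address the stability of advanced plaques.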